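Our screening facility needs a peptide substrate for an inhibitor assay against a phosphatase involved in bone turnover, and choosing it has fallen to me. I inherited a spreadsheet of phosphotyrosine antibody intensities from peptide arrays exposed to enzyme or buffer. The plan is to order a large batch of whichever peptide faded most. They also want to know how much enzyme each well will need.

Both answers depend on the peptide really being turned over. The faintest spot might just hold enzyme tightly enough to exclude the antibody, leaving us with an expensive batch that yields no product. Before ordering, I need to do the following.

1. I'll run buffer, active enzyme and equally concentrated catalytic mutant. For well-stained peptides, loss is 1 − (treated signal / buffer signal). I'll follow up spots that fade with both proteins, because a cysteine mutant can hold on to a genuine substrate.

2. I'll repeat the treatment with 100 µM orthovanadate and, separately, with 600 µM soluble phosphopeptide. Each should protect the signal. Since both can also keep the active site off the slide, protection won't rule out masking.

3. I'll apply an antibody against the phosphatase to treated slides to see whether it remains at the hits.

4. I'll strip enzyme and buffer slides identically, using 6 M urea for 20 minutes, 3 M urea for 20 minutes and water washes, and then stain for phosphotyrosine. Recovery points to masking, while continued loss supports a chemical change.

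5. I'll buy small amounts of the leading peptides, one randomly picked non-hit and a known substrate. I'll stop solution reactions at several times with 1% trifluoroacetic acid and quantify the phosphorylated and dephosphorylated forms by HPLC. The purchase rests mainly on this step: product must accumulate from the hit and the known substrate, but not from the non-hit.

6. I'll measure initial rates at concentrations spanning KM, fit v = kcat[E][S]/(KM + [S]), and compare kcat/KM with related phosphatases. The fit also gives the enzyme concentration needed for the facility's target rate.

The array can only rank what was printed on it. If even the winner is slow, I'll use the enzyme's structural relatives to suggest non-protein substrates, such as phosphorylated metabolites. For now, I'll tell the facility that we have candidates with reduced antibody signal.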